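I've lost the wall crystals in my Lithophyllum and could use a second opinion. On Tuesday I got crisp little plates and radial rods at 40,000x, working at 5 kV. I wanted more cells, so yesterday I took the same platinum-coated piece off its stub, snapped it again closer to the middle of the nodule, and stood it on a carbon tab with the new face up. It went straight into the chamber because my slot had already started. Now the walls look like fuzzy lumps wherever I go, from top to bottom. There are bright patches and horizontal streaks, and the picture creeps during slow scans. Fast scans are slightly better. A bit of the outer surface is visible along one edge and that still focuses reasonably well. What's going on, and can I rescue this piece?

It's almost certainly charging, and the piece should be fine. Snapping exposed uncoated calcite, while the outer surface still has its platinum, which is why that edge focuses.

Run carbon or silver paint from the stub up to the edge of the new face and let it dry fully. Sputter about 5 nm of platinum onto the fracture, tilting and rotating to reach into the cells, then return to Tuesday's settings on a fresh area.

If streaks persist, check the paint bridge and add another 2 to 3 nm. If only the creep remains, the piece is probably settling on the tab, so glue its base down.

If you can't get to the coater, try 1 to 1.5 kV with low current and averaged fast frames, though 40,000x may look softer.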